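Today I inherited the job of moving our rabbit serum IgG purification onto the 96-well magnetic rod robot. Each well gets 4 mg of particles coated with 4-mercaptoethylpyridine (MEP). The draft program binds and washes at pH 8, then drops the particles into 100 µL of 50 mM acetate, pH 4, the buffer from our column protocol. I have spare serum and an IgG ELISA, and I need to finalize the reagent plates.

That works out to 40 mg/mL, so each well is a dense batch elution. The column buffer could leave most IgG behind, and more acidity probably won't rescue it. I'll start with 0.5 M acetate at pH 4, double the volume to 200 µL, and mix for ten minutes. That might free around three quarters, though less cleanly. Not every lab sees this, so my first plate will span 0.05–1 M acetate. After an ELISA and an albumin gel, I'll adopt the lowest strength with adequate yield.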